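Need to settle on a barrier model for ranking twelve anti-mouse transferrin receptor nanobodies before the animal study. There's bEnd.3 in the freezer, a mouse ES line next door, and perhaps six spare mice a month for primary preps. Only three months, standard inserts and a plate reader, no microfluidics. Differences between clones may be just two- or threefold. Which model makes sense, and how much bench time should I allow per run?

I'd rank transport on primary mouse brain endothelium, after shortlisting by binding and uptake in bEnd.3. bEnd.3 monolayers leak enough to hide threefold differences, and establishing ES differentiation could consume your three months.

Pool six mice per prep, select with 4 µg/mL puromycin for two days, and seed collagen IV/fibronectin-coated 24-well inserts, adding hydrocortisone at confluence. Plan on roughly 20 inserts, enough for four clones in quadruplicate plus controls. Dose around 100 nM, include a differently tagged nonbinding nanobody in each insert to measure leak, and read by ELISA.

Allow two weeks per run, with about four bench days covering isolation, feeding, transport and ELISA.

The ES route wins only if your neighbours already make tight monolayers. If so, allow about a week of daily feeding on inserts after differentiation, since these cells tighten slowly, and dose once resistance plateaus. Either way, take two or three clones of differing affinity into mice, since cell rankings translate imperfectly.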